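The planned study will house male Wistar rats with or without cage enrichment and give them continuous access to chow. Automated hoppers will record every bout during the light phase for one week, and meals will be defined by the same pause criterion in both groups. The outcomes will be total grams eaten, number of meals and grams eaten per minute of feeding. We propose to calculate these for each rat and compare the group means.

The analysis will use the hopper records directly. Calculated gut fullness matters when predicting the wait after a meal: in freely fed male Wistar rats on chow in the light phase, it outperforms the ratio of first interval to first meal size. None of our outcomes involves that prediction. Totals, counts and feeding rates are measured without assuming any relation between a meal and the following pause.

We will therefore sum each rat's intake, count its meals and divide its intake by its feeding time, then compare the groups with the rat as the unit.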